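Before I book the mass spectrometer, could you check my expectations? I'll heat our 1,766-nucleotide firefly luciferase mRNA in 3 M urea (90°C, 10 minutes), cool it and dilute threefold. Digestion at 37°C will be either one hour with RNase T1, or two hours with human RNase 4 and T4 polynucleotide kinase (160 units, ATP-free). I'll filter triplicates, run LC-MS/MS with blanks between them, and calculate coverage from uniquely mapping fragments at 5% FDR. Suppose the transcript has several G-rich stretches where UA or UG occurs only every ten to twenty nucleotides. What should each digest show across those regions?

T1 cuts after G, whereas RNase 4 cuts mainly after U followed by A or G, so they should treat these stretches very differently.

If you got gaps with both enzymes despite clean blanks and agreeing triplicates, I'd look first at the cooling and dilution. G-rich RNA can refold in 1 M urea, including into quadruplexes if potassium is present. However, it would have to hide successive sites for two hours to erase coverage. One missed cut gives roughly 20–40 nucleotides, often still identifiable, so allowing one or two missed cleavages should handle the likely effect.

I'd also consider mixed 3′ ends splitting the signal, but the kinase removes cyclic and 3′ phosphates without ATP, and 160 units should be ample in the diluted urea.

Expect T1 to reduce these regions to single nucleotides and short oligomers, mostly too small or repetitive to map uniquely, leaving coverage gaps even though digestion worked. RNase 4 should give mostly unique fragments of about 10–20 nucleotides and much better coverage there. Search those with hydroxyls at both ends, and the T1 products with 5′ hydroxyls and 3′ linear or cyclic phosphates. I'd go ahead and book.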